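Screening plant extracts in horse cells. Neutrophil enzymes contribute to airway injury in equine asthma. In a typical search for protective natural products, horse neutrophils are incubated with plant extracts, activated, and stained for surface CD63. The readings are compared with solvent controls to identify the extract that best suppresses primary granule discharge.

Judge discharge by what leaves the cell. Because CD63 also rides on other vesicles, blocking some pathways can halt myeloperoxidase secretion yet only halve staining. Treatments may lower resting staining too.

Prepare activated and resting wells for every extract and the solvent, exclude toxic extracts, and measure supernatant myeloperoxidase by ELISA. Calculate inhibition as 100 × (1 − E/S), where E and S are the activated-minus-resting differences for extract and solvent. Rank the means of at least three experiments. The supporting evidence is sparse and from mice, so compare both readouts in your horse cells.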